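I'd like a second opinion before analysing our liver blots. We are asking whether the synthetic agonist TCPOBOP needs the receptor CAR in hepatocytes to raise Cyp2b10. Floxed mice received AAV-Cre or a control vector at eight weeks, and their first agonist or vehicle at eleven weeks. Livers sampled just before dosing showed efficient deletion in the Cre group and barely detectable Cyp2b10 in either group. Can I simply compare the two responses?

A target induced before its receptor is deleted can stay expressed for weeks, making the receptor look dispensable. That happens when the ligand is already present, as with a vitamin in chow. Your mice first met the agonist after deletion, with Cyp2b10 still low, so there was no earlier induction to carry over.

Go ahead with your comparison. Normalise for loading, subtract each group's vehicle mean from its agonist mean, and report dependence as 1 − (knockout induction / control induction), with a confidence interval. Your diet and schedule can stay as they are.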